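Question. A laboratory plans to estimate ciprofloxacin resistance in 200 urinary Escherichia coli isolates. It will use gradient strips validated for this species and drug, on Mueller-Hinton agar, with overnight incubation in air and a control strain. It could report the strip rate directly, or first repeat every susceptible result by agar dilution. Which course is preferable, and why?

Model answer. The estimate depends on negative results from a substitute for the reference method. Where a substitute systematically misses positives, prevalence is understated however large the sample. This happens with penicillin in fastidious anaerobes and Capnocytophaga, where strips can read minimum inhibitory concentrations too low, and susceptible results need confirming before resistance is called uncommon.

That warning, whose cause is unknown, belongs to particular organisms and a particular drug. It applies where strip and reference disagree. Here the organism grows rapidly in air, and the strips are being used under standard conditions in which their agreement with the reference has already been established.

The laboratory should take the first course. It should check that the control strain is in range, apply the current breakpoint, and report the resistant fraction with its confidence interval.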